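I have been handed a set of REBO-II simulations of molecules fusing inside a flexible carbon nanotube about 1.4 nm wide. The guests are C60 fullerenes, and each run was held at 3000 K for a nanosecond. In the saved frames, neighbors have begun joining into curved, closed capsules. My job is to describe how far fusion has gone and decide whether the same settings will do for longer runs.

These frames come from integrating atomic motion under a reactive potential, so the shapes reflect which bonds can break and re-form in the time allowed. Should the closed shapes worry me?

They would if I were making ribbons from hydrocarbons. There, one speeds fusion by raising the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹. Going much further strips the hydrogen that caps the edges, and the sheet tends to roll up or close.

But my guests are pure carbon, and so is the wall. The C–H term acts on nothing here, and changing it could not alter a single force. Fullerenes also start out closed, and merging into capsules and eventually an inner tube is their familiar behavior on heating.

I will keep the standard parameters and extend the runs. I will track bonds between cages, cluster sizes and ring counts, check that the host stays intact, and repeat from several starting orientations. I can report the capsules as ordinary partial coalescence, without treating the simulated times as laboratory rates.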